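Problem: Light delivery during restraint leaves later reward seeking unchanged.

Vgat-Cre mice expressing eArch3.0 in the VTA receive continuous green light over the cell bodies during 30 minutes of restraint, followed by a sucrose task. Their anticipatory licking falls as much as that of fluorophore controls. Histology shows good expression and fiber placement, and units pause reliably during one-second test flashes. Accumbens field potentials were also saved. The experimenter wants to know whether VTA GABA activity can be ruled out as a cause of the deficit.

Likely cause: The neurons may have resumed firing for most of the restraint. Despite its large currents, eArch3.0 can become ineffective in these cells in under a minute. Histology and test flashes cannot reveal this, so the negative result does not exclude them.

Remedy: Repeat with eNpHR3.0, which can maintain suppression over 30 minutes. This recommendation has a narrow evidence base and not every lab sees the same pattern, so complete the persistence check below.

1. Deliver Cre-dependent AAV5-eNpHR3.0 to both sides of the VTA, about 0.5 µL each, at least four weeks before testing.

2. Set continuous 532 or 561 nm illumination to about 10 mW through 200 µm, 0.22 NA fibers. Treat fluorophore controls identically. Revalidate any reduction in power made to limit heating.

3. Screen units in optrode pilots with one-second pulses and ten-second intervals. Require a decrease larger than 95% of shuffled on/off differences.

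4. Check persistence across an entire illuminated restraint. Calculate remaining activity as 100 × light-on activity / light-off activity. Use restraint without light as the denominator, because stress itself shifts firing. Resolve the first minute in seconds and the remainder in minutes.

5. Apply Bonferroni-corrected one-sample tests against 100% to the bins. Look for similar depth of suppression at both ends of the session. A return toward 100% indicates failure to sustain it.

6. Keep recording into the sucrose task, when rebound or effects of chloride loading could appear.

Supporting check: Inhibiting these neurons lowers 2–7 Hz accumbens power during restraint, so examine its time course in the saved files. This readout does not work during exploration of a familiar environment, and spikes remain the better evidence.

Limits: Passing these checks does not demonstrate total silencing. Terminals, other cell types and longer sessions need separate validation.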